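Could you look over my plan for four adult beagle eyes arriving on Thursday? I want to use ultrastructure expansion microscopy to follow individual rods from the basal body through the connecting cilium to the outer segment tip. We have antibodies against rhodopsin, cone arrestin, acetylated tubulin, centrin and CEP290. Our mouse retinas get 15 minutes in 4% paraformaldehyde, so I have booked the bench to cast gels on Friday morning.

Move the booking, because these eyes need 27 hours of fixation. Remove the cornea, lens and vitreous, then give each eyecup 3 hours in 4% paraformaldehyde and 24 hours in 2%. Fifteen minutes leaves dog outer segments broken and unevenly swollen, even when the cilia look normal. The longer schedule preserves them better while retaining roughly fourfold expansion and ciliary protein localization.

Once the tissue is fixed, proceed as follows.

1. Cut 5 mm punches and lift the neural retina off the pigment epithelium.
2. Anchor overnight at 37°C in 2% acrylamide and 1.4% formaldehyde.
3. Infiltrate with initiator-free monomer for 90 minutes.
4. Gel with initiators for 45 minutes on ice and 60 minutes at 37°C.
5. Denature in SDS buffer for the full 90 minutes at 95°C, since long fixation was validated with this step.
6. Expand and stain.

Reserve an unexpanded section for comparing outer segment shape by rhodopsin and cone arrestin staining. Separately, divide final gel diameter by initial diameter, expecting about 4.2.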